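River water dripping from a sorbent cartridge can carry away the very metals that the cartridge was meant to collect. At natural pH, most of the organic molecules holding them are charged and pass straight through. Acidifying to pH 2 retains more.

Similarly, a gentle spin to clear worm homogenate made without detergent removes membranes and their attached proteins. A protein that has merely moved into that debris looks depleted on a blot. Both procedures send their target out with the waste.

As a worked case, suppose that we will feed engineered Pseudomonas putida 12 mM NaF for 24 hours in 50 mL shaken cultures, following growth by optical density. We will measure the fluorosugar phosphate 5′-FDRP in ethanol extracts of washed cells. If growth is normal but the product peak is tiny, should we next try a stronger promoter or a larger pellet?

Both proposals retain a separation whose other half goes unmeasured. A weak signal after such a step may reflect location as easily as quantity. The spent medium is our cartridge effluent or worm debris, and ignoring it could lead us to rebuild a strain that already works.

Try the medium first. Although charged, 5′-FDRP collects mainly outside fluoride-fed P. putida. Normal growth hides membrane damage, so leakage is plausible, but export has not been excluded. Calibrate below 1 µM in medium, and assay supernatant, wash and pellet from the same sample, spiking a duplicate pellet to check extraction losses. To examine the membranes, compare propidium iodide staining per unit of cell density after 24 hours with NaF, equimolar NaCl and no added salt.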